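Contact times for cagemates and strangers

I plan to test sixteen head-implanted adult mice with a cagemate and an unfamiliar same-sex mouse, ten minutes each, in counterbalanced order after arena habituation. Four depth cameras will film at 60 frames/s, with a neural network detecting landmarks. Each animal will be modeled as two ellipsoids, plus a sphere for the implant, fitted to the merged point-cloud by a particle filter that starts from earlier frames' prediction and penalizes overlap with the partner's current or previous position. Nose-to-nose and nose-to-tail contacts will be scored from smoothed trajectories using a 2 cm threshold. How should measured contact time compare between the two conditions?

I start from the behavior: mice generally investigate an unfamiliar animal more than a cagemate, particularly by sniffing the face and anogenital region. Those are the contacts being scored, so I need to ask whether the tracking could erase that difference.

My first concern is that a wrong pose during close contact could seed the next frame and persist. To change the comparison, such errors would have to remove a substantial share of stranger contact or invent a similar amount for cagemates. But each frame brings fresh landmarks and depth from four directions, which pull the fit back toward the animals, and the implant helps anchor the subject's head. A simple identity swap would also leave total pair contact unchanged. Nose-tail reversals matter more, so I would inspect some close encounters, but I expect brief errors.

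I also wonder whether the overlap penalty could hold the models apart just when the mice touch, especially since it includes the partner's previous position. At 60 frames/s, a mouse moving at roughly 10–20 cm/s travels only 2–3 mm per frame, and less during settled sniffing. That is small against a 2 cm threshold, and noses can meet that criterion without the bodies overlapping. Smoothing could similarly trim fleeting touches, but a window of a few frames will preserve bouts lasting half a second or more. Neither effect looks large enough to cancel the response to novelty.

I therefore expect more measured contact time with the stranger, in both nose-to-nose and nose-to-tail scores, probably most clearly for nose-to-tail investigation. The gap should be greatest in the first few minutes and narrow as the partner becomes familiar. I would run the plan as described, reading the totals as time within sniffing distance, since the threshold also admits near contacts.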